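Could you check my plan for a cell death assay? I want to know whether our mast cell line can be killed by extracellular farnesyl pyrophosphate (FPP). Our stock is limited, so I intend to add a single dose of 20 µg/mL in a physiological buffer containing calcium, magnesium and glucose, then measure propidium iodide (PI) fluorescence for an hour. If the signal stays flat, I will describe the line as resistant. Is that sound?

A flat signal there would not justify calling the line resistant. In a mast cell line, FPP needs extracellular calcium to kill, but the dose required in physiological buffer can be roughly three to six times that in plain saline with calcium added last. Your single dose could fall between the two thresholds. Try the saline format as follows.

1. Wash the cells twice with calcium-free PBS.
2. Dispense 100,000 per well in 80 µL of calcium-free saline containing PI. Hold KCl to 0–5 mM, as high potassium delays or blocks death.
3. Set aside FPP-only and calcium-only wells. For a protective control, preincubate other wells for 20–30 minutes with 100 µM triphenylphosphine oxide, which reduces PI uptake.
4. Add 20 µL of FPP in saline to reach 0, 6, 9, 12, 18, 30 and 60 µg/mL.
5. Wait ten minutes, then bring CaCl₂ to 2 mM to start the reaction.
6. Record fluorescence for about an hour and look for precipitate in the wells.

P815 cells respond from about 10 µg/mL this way, but your line's threshold may differ.

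The size of the gap is a rough estimate, and its cause is unsettled. FPP at high concentrations can precipitate in Tyrode's buffer, which might reduce the available dose. Alternatively, going without magnesium, glucose and pH buffering might make cells more vulnerable. The ten-minute wait is workable but has no proven advantage.

Because your conclusion depends on the format, put two more dose series on the same plate, one in saline with calcium added first and one in your usual buffer. Match final calcium and count time from when both reagents are present. For later work, retain the wait if calcium-last wins, use calcium-first saline if both salines win equally, and otherwise retain your buffer. If any format gives FPP-dependent killing above its controls, report the line as sensitive under those conditions.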